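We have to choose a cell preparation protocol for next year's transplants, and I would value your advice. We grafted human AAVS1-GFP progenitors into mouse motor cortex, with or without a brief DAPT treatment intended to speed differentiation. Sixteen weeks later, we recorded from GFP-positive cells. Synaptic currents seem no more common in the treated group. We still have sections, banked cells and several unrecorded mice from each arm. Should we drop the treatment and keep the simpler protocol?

The usual approach is to compare the percentage of green cells with input between arms, but this assumes that green cells represent both grafts equally well. GFP can be silenced as progenitors turn into neurons, despite insertion at AAVS1. A treatment that hastens maturation could therefore remove its best responders from your sample. This is plausible but rests on little direct evidence, so test it before choosing.

1. Check that banked cells from both preparations are nearly all fluorescent, and see whether they fade when differentiated side by side.

2. Label sections with human nuclear antigen and NeuN or MAP2, including SOX2 and DCX in the staining panels.

3. Give most of your effort to counting. Choose human neurons while blind to GFP and treatment, then sort them into bright, dim and negative. Obtain the patchable fraction, f, for every mouse. Calibrate native GFP against living slices, as amplified staining overstates what you could target.

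4. Ask whether mature cells are harder to see than immature ones in each arm. Include earlier tissue if you have it.

5. Extend new recordings to faint cells. Use a red pipette dye, document brightness and whether each cell sits in the core or among host cells, and verify that it is a human neuron.

6. For each arm, use p = f × v + (1 − f) × u, where p, v and u are the proportions with input among all, visible and invisible neurons. Suppose v were 0.3 in both arms. With u unknown, f = 0.9 would permit 27% to 37%, whereas f = 0.4 would permit 12% to 72%, before sampling error.

7. Narrow those ranges by patching GFP-negative cells and confirming their identity by staining.

Drop DAPT if the comparison of p across mice rules out a worthwhile benefit. Meanwhile, report no apparent difference among reporter-positive cells, noting that mature neurons may have been missed. A lower f would not itself show that DAPT works, and these currents do not separate host input from graft input.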